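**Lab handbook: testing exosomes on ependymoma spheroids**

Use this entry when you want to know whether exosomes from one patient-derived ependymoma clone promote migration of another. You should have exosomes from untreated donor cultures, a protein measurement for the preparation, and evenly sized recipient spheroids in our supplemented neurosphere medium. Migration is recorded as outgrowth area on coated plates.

1. Plan suppression and add-back immediately, because recipient exosomes and medium growth factors may hide the effect of addition alone.
2. Titrate GW4869 around 10–20 µM per line. Require viability throughout the assay, since toxicity also reduces outgrowth.
3. Verify reduced vesicle release per cell. Partial suppression is normal, but none makes the test uninformative.
4. Prepare vehicle/liposomes (A), vehicle/exosomes (B), GW4869/liposomes (C) and GW4869/exosomes (D). Equalise DMSO to exclude solvent effects.
5. Supply 10 µg/mL exosomal protein at plating and every 48 hours. Retain the inhibitor so secretion stays low, and image daily for up to seven days.
6. Normalise to starting area and prioritise D − C, which measures rescue under reduced secretion. Divide by A − C for the fraction rescued if inhibition is clear. Test (D − C) − (B − A) across independent runs for unmasking.
7. Add back equal recipient exosomes to assess donor specificity.
8. Check unrescued inhibition by RAB27A knockdown, because GW4869 also alters ceramide metabolism and this design has limited validation.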